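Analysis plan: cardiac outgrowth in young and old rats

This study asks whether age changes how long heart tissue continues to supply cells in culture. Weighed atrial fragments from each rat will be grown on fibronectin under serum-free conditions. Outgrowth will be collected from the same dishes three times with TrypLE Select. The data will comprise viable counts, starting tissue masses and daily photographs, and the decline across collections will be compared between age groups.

Every count after the first reflects the adhesiveness of an enzyme-treated dish as well as the output of the tissue. Brief TrypLE treatment probably removes fibronectin, which serum-free medium may not replenish. With refeeding alone, we could mistake cells that fail to attach for tissue that has run out.

All dishes in the main analysis will therefore be recoated after the first and second collections. Following a gentle rinse, the surface and fragments will receive 10 µg/mL fibronectin in saline for 30 minutes at 37°C, and then complete medium.

For each rat, we will calculate viable cells per milligram at each collection and divide later yields by the first. Low counts accompanied by clumps and empty plastic will be reported as suspected attachment failure and will not be taken as proof of exhaustion.

Because the rationale comes from limited human observations, a pilot will divide tissue from several rats by mass among recoating, medium containing 10 µg/mL fibronectin, and refeeding only. Its yields and ratios will determine how much tissue we plate.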